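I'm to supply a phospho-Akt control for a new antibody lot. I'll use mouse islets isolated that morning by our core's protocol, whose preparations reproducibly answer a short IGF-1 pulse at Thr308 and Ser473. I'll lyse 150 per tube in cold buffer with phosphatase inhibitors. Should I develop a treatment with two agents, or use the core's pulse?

Losing phosphate during lysis is the obvious fear, but the cold and inhibitors cover that.

More interesting is that these cells will be freshly dug out of an organ, and cells' reactions to handling can mute their normal functions. Vessel cells given plasmids, for example, probably suppress the new gene through an immune response.

Shipped human islets, even non-diabetic ones, can ignore IGF-1, partly through mTOR/S6K1 feedback that handling may provoke. Adding MSDC-0160 to the ligand for 90 minutes can restore both Akt sites, though labs differ and each should check its material.

That trouble requires a blocked path from receptor to Akt. For my material the check is already routine: the core's preparations reliably respond to ligand alone, so there's nothing to rescue. I'll use their pulse, run vehicle beside it, and divide each phospho signal by total Akt.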